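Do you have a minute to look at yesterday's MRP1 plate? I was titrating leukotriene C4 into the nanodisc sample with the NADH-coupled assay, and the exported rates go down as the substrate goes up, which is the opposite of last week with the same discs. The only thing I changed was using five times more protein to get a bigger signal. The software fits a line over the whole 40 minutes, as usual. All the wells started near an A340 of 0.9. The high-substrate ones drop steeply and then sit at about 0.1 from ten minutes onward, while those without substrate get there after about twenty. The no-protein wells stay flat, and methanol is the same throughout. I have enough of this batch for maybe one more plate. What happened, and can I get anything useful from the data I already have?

Your wells ran out of NADH. The plateau at 0.1 is the floor, and faster wells spend longer there, so a 40-minute fit gives them shallower slopes. Reaching it in ten minutes rather than twenty suggests LTC4 is actually stimulating about twofold.

You can probably recover the titration. Export the raw traces and refit the early straight portion, after any lag and above an A340 of about 0.3, roughly minutes one to six for the fastest wells. Aim for at least five points, subtract the no-protein slope, and compare rates per mg with last week's.

If that works, save your remaining discs. If the readings were too sparse, repeat at last week's protein concentration, reading every 20 to 30 seconds and adding ATP immediately before you start.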